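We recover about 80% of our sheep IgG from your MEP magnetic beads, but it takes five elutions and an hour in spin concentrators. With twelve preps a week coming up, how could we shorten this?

Needing five elutions suggests your eluent is too weak for the beads and leftover wash buffer. Try two ten-minute elutions in 0.5 M sodium acetate at pH 4, with beads at about 20 mg/mL, since thicker suspensions release less. This doesn't suit every system and can release more albumin, so compare 0.1, 0.25 and 0.5 M on a gel and choose the weakest that works.

If the first eluate's pH is high, add a quick final rinse in 5 mM phosphate at pH 7, remove it thoroughly and check it for IgG. If release stays poor, try pH 3.5. Neutralise promptly (stronger acetate needs more base) and confirm activity. Measure each fraction's A280 once, and drop those contributing under 5%.

Two elutions may be concentrated enough to skip the concentrators, and a spin desalting column exchanges buffer in about ten minutes. If you still need to concentrate, use larger 30 or 50 kDa units and process six preps together.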